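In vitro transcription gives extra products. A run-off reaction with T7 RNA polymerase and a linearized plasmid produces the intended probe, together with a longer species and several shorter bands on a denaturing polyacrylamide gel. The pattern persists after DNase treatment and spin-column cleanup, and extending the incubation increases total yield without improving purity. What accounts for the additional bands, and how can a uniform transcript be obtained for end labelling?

The longer species most likely arises when T7 polymerase rebinds the transcript and extends its folded-back 3′ end, which long incubations encourage. Incomplete linearization or a template 3′ overhang can also give long products. The shorter bands are usually abortive or prematurely terminated transcripts.

Check digestion on an agarose gel, and use an enzyme leaving blunt ends or 5′ overhangs. Transcribe for 1 to 2 hours with at least 0.5 mM of each NTP.

Then purify on a denaturing gel, since spin columns cannot resolve these products. Locate the correct band by brief UV shadowing, elute overnight in 0.3 M sodium acetate with 1 mM EDTA, and ethanol precipitate. Dephosphorylate before 5′ labelling. If exact 3′ ends matter, add a self-cleaving HDV ribozyme or order a short probe synthetically.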